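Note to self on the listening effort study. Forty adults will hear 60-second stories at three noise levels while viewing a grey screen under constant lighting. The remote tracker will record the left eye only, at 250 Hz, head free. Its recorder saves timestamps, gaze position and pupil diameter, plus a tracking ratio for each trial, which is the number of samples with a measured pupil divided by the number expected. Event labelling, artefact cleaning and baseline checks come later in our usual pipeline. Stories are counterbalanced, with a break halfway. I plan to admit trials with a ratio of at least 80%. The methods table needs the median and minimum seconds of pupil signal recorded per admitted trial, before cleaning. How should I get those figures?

Each story lasts 60 seconds and the tracker samples at 250 Hz, so a trial should contain 15,000 samples. The saved ratio is the number with a measured pupil divided by the number expected. Multiplying it by 15,000 gives the measured samples, and dividing by 250 gives seconds, which reduces to the ratio times 60.

I need that ratio to mean the same thing as the table entry. If it counted only time assigned to fixations, or required a valid gaze position, it could miss periods when a pupil was recorded. Here it is defined directly by pupil measurement, and event labelling happens later. Only the left eye is recorded, so there is no ambiguity about whether one eye or both had to be visible.

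Blinks and free head movement will cause gaps, but those already lower the ratio. Dropped samples lower it too, since the denominator is the expected count. Some measured values will be distorted by a half-closed lid and later discarded, yet the table asks for signal before cleaning, so they belong in the total. Noise level, counterbalancing and the break may affect which trials pass, without altering the conversion.

The remaining practical point is the trial window. If the recorder's trial included a baseline or response period, 60 would be the wrong multiplier. Nothing in the plan says that it does, and the timestamps will show it at a glance. I see no reason to recount all the raw samples to recover a number already saved.

I will keep trials with a ratio of at least 0.80, multiply each ratio, expressed as a fraction, by 60 seconds, and take the median and minimum across admitted trials. The minimum cannot be below 48 seconds, but I will report the observed value and give the threshold separately. The row will be labelled as seconds of recorded left-eye pupil signal per admitted trial, before cleaning. My one check will be that a pilot trial's timestamps span just the 60-second story. I am very sure of this approach, because it follows directly from the recorder's definition.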